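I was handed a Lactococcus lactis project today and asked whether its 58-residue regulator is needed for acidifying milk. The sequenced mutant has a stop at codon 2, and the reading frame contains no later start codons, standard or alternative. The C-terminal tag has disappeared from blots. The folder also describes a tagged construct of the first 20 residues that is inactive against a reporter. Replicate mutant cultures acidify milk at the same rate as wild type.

My most important step is to list what this allele can make. Translation meets a stop immediately after the initiating residue, so there is no upstream peptide. There are no later in-frame starts, so I expect no shorter protein either. My list is empty, and the missing band agrees with that.

I would be more cautious if the stop came twenty or so codons in. That would leave a peptide which the blot could not see and which might work until someone attached a tag. An inactive fusion would then tell me little, and I would have to compare the untagged allele with one that made nothing.

Here the strain is already the one I would have built for that comparison. The tagged 20-residue construct represents nothing the mutant produces, so the reason for its inactivity has no bearing on my answer. I need no further constructs.

I will read the acidification curves in the ordinary way and report that the regulator is dispensable for acidifying milk under the conditions tested.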